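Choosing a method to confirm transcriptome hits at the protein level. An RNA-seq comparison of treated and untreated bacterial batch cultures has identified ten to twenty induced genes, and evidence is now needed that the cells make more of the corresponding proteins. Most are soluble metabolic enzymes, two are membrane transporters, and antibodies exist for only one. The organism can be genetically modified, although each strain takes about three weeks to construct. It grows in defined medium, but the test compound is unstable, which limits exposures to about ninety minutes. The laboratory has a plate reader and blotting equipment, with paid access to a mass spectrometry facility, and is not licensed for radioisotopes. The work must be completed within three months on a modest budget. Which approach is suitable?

Targeted mass spectrometry by parallel reaction monitoring is the best fit, ideally with a stable isotope pulse. It covers all the candidates without antibodies or new strains. The label matters because ninety minutes may barely change the total amount of an already abundant protein, even when its synthesis rises severalfold.

1. Have the facility select two or three unique peptides per target, plus several unchanged reference proteins.
2. Grow four independent cultures per condition to early exponential phase, allowing about eight doublings from the overnight. Even an untreated overnight may induce your targets, and the inherited protein can hide a rise in total abundance. Add the compound or vehicle as you transfer the cells into warm 15N medium. A heavy amino acid also works if the organism incorporates it efficiently. Neither is radioactive.
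3. Harvest at 0, 45 and 90 minutes, recording growth.
4. Lyse whole cells in SDS and use S-Trap or SP3 digestion to retain the transporters.
5. Compare newly made, labeled protein between conditions, normalizing to the references to allow for slower growth. Labeled plus unlabeled signal gives total abundance.

Pilot one treated and one untreated sample first to confirm peptide detection and labeling. If total abundance already changes clearly, omit the label and save money. Allow roughly six to eight weeks, depending on the facility's queue.

Use the existing antibody for an independent check. If the transporters remain undetectable after membrane enrichment, tag just those two chromosomally, building both strains in parallel.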